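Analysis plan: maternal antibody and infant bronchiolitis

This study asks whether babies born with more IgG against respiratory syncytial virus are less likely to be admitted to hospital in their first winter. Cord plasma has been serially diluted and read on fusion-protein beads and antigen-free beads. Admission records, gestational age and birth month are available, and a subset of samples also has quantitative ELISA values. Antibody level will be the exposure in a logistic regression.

The exposure score will be fixed before admissions are examined, because misranking the infants could weaken or distort a protective association. Individually fitted EC50s will not be the default. Bead signals from different plasmas can top out at vastly different levels, and two infants with the same midpoint may therefore carry very different amounts of antibody.

We will first superimpose the curves in their original units. If their upper levels vary widely, the exposure will be the area under the background-subtracted curve, calculated by the trapezoidal rule over a log-dilution interval common to all infants. A sensitivity analysis will use the log ratio of antigen-bead to antigen-free signal at 1/100, retaining readings that lie near their own plateau. EC50 will be used only if the curves share a top and differ chiefly in horizontal position.

Support for these scores across platforms is limited, so we will check each against the ELISA using rank correlation and plots. The adjusted odds of admission will then be reported by exposure quartile, since the score need not be proportional to concentration.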